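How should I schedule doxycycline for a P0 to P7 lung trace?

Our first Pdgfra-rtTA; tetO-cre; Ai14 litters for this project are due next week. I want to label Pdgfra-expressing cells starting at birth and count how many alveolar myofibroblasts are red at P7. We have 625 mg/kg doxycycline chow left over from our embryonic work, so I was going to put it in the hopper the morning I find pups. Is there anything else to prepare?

Prepare to inject the pups as well. Your embryos received doxycycline across the placenta, whereas newborns depend on milk, which probably delivers too little. With chow alone, you risk leaving many lineage cells unmarked and underestimating their share of the myofibroblasts. Injecting the dam leaves you dependent on milk too.

Keep her on regular food until she delivers. On P0, weigh the pups and give each a single intraperitoneal dose of 100 mg/kg doxycycline. At 10 mg/mL in sterile saline, a 1.4 g pup gets 14 µL. Use a needle no thicker than 30 gauge and look for leakage. Start your chow that day and continue to P7, remembering that this labels cells over the full week.

Before interpreting anything, count what fraction of PDGFRα-positive cells are red, and confirm that red cells are rare in undosed pups of that genotype. The gain from injection is said to be large but has not been quantified, so include a chow-only litter if you want to see its size in your colony.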